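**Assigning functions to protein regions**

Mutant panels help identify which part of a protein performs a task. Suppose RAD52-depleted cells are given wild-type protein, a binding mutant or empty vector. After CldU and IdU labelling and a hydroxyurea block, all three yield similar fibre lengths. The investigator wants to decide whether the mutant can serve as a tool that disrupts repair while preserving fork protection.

That classification requires S1 nuclease, because a fork stripped of one nascent strand can still stain normally through the other. S1 removes the unpaired survivor.

Permeabilise and wash the stalled cells, then incubate with 20 U/mL S1 in acidic zinc buffer, or buffer alone, for 30 minutes at 37°C before spreading. Compare IdU lengths with identically treated wild type. S1-dependent shortening that 50 µM mirin prevents during the block supports degradation. Since the RAD52 evidence is limited, call the mutant protective only if digested empty-vector tracts shorten and its own stay long.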